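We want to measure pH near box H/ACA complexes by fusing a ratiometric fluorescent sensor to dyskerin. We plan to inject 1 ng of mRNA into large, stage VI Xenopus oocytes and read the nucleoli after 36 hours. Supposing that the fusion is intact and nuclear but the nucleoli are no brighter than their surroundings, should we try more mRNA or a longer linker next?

I'd try neither yet. You're relying on a carrier to deliver cargo into a structure that is already built. If the carrier's berths are full and rarely vacated, even a perfect fusion stays outside.

Dyskerin is your carrier, and it doesn't detectably accumulate in existing oocyte nucleoli, probably for that reason, although its partners Gar1 and Nhp2 do. Extra mRNA is unlikely to create vacancies, and you could waste weeks redesigning a sound sensor.

Put the unchanged construct into embryos, where tagged dyskerin does accumulate. Start with 100–500 pg at the one- or two-cell stage, and image a day later, after gastrulation, with plain GFP-dyskerin in siblings. Look for nucleoli brighter than the nucleoplasm in unwashed nuclei. Revisit the linker if the plain fusion is enriched there and the sensor fusion isn't.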